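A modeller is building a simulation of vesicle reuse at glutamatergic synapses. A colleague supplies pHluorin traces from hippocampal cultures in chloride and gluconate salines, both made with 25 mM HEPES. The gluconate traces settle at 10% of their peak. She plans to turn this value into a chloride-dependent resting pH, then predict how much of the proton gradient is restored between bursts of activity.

Such traces arise because pHluorin brightens on exocytosis and dims as retrieved vesicles acidify. Each vesicle also encloses bath buffer. When chloride is replaced, the pump seems to deliver only a limited supply of protons, making the final pH depend on that buffer.

**Question 1. What pH does the plateau imply, and can she use it as a general low-chloride parameter?**

Provided the signal is internal, define f(pH) = 1/(1 + 10^(1.35 × (7.09 − pH))). For plateau P, q = f(5.6) + P × [f(7.3) − f(5.6)], and pH = 7.09 − log10(1/q − 1)/1.35. Here that gives about 6.3. She cannot generalise it, despite the matched HEPES. Recovery can be complete at equally low chloride with less HEPES or with methanesulfonate.

**Question 2. Which measurements should she request?**

Above all, she needs chloride, gluconate and methanesulfonate recordings at both 5 and 25 mM HEPES. Iodide is too permeant to serve. Her colleague should switch baths just beforehand, separate GABAergic boutons using a luminal VGAT antibody, scale traces from baseline to stimulation's end, and fit exponentials with P free.

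She also needs rates independent of endocytosis. These come from applying pH 5.25 MES saline rapidly after stimulation and fitting the protected decay, imaged at around 5 Hz. An unstimulated quench defines background and exchange speed. The control time constant should be about 5 seconds at room temperature.

**Question 3. How should the results enter the simulation?**

If only slowing survives all substitutions, chloride should control the acidification rate, with any plateau tied to buffer conditions. Short intervals then leave a deficit that long rests can erase, whereas her original model would always predict a permanent deficit. A plateau surviving everywhere calls for examining retrieval, free calcium and a true chloride requirement. Because the evidence is limited and the mechanism inferred, she should obtain these controls before fixing parameters.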